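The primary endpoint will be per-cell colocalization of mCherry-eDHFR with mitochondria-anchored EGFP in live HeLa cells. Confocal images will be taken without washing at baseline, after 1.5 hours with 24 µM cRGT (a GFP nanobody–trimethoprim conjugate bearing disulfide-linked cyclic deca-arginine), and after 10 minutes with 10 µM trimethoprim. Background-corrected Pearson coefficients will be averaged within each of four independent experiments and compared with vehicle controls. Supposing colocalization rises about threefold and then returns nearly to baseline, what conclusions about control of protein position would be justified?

This result would justify concluding that cRGT enters living cells and recruits mCherry-eDHFR to mitochondrial EGFP, and that free trimethoprim reverses the recruitment within minutes.

Toxicity from the peptide or antifolate would matter if cell rounding or leakage created the apparent overlap. However, such damage would not be undone in 10 minutes by adding more antifolate while the conjugate is still present, whereas competition for eDHFR predicts exactly that reversal. Trimethoprim also binds human DHFR thousands of times more weakly than the bacterial enzyme, and the exposure is brief. With stable vehicle controls across four experiments, the rise and fall will be read as specific, reversible control of protein position.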